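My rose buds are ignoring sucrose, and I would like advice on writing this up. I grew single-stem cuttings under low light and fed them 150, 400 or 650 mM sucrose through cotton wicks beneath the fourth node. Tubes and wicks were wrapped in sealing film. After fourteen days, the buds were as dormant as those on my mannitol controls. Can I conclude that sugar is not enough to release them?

**Best answer:** You cannot yet say that for the two higher doses. Once solutions reach about 300 mM, crystals can form along a wick, film or no film, and the plant may receive less than you intended. Look under the wrapping, but repeat those treatments at full strength without cotton.

Use the leaf at the fourth node. Cut off its leaflets, sparing the basal pair, and plunge the newly cut end of its central stalk (the rachis) into a 1.5 mL tube of solution. Top up so that the end never emerges. A week later, remove another 0.5 cm and return it immediately to the liquid. Check uptake through both weeks by weighing against a tube with no leaf.

Your 150 mM treatment can stay on wicks. However, the wounds differ, so give each route matched mannitol controls and do not fit one curve across them. Also wick-feed some plants 50–500 µM benzylaminopurine. If those buds grow while sugar is taken up without effect, your conclusion stands for that light level.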